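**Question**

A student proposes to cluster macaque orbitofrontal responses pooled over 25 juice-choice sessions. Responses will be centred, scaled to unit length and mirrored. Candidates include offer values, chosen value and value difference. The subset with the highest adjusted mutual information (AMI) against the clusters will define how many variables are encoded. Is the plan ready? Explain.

**Model answer**

Fast-firing cells might seem likely to dominate, but scaling removes that advantage.

The weakness is equating one detected group with one underlying unit. Things that a method cannot distinguish get tallied once. Short-read sequencing, for example, collapses two identical vector copies in a DNA clone, so two unrelated inserts can pass for one.

Here, correlated value variables give similar response patterns, which probably fuse when preferences vary across pooled sessions. The student risks declaring real variables absent.

The plan needs revision, because maximising AMI tends to undercount. Use it to rank subsets within each size, and determine the number independently, adding regression variables while each explains at least 5% more of the responses. Also simulate known variables with the same correlations, noise and session variability, to see how many the procedure recovers.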